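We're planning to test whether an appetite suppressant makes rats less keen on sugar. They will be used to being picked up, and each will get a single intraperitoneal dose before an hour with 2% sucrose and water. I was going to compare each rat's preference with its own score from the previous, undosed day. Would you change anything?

Comparing against an undosed day is common, but it confounds drug with injection. In handled male mice choosing between 10% sucrose and water, even unfamiliar saline injections lower preference by increasing water intake. Check whether your rats do likewise: once drinking stabilizes, inject half with vehicle and leave half uninjected that day. Without a water rise, lengthy habituation is probably unnecessary. With one, give vehicle daily until injected-day water returns to baseline. Then compare the suppressant with a simultaneous vehicle group, analyzing water and sucrose separately.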